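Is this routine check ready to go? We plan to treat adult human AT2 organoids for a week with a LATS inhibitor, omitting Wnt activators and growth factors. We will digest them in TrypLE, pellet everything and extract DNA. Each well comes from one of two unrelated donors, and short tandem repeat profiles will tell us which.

You are using the harshest version of a preparation, which can degrade what it is meant to deliver. In blood work, overlong hard centrifugation slightly raises a plasma lipid reading, possibly by making red cells leak. Here, withdrawal with LATS inhibition can leave unhealthy organoids that break up badly, which is why live-cell work calls for adding the inhibitor to complete expansion medium.

Your cells may well be damaged too. To mislead you, though, that damage must change the thing measured. Intact cells, ruptured cells and undigested clumps all carry the same donor's alleles, and profiling needs very little DNA.

So go ahead with your usual medium and digestion. Extract the whole pellet, run the standard panel, and match each well to its donor's reference profile.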